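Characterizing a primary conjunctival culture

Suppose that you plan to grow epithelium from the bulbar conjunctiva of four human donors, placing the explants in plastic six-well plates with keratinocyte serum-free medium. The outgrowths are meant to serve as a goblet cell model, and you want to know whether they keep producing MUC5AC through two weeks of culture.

Most people would first stain for MUC5AC. However, these outgrowths still stain and release mucin at day 14, when the transcript is undetectable and full-size protein has nearly vanished from lysates. Measure that protein by western blot. Run reduced lysates of each donor's fresh dispase-isolated cells and day-7 and day-14 outgrowths on a 3–8% Tris-acetate gel, at 12 µg protein per lane. Quantify the MUC5AC smear around 500 kDa per microgram, leaving out smaller bands. Judge the culture by how much remains relative to that donor's fresh cells.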